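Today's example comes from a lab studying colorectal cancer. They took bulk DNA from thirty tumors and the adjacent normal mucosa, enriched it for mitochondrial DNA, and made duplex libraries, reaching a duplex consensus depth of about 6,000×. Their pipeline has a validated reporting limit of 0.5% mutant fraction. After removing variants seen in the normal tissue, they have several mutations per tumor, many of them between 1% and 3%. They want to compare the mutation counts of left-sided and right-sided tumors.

Can they count the calls between 1% and 3%? Yes, and I want you to see why.

Remember when such calls deserve suspicion. In conventional bulk sequencing, systematic errors can reach a few percent of reads. They can survive great depth, two callers, a matched normal and a requirement for reads in both directions, and they may show up as excess T>G substitutions. With those data, you would default to 5% unless the spectrum of the lower calls supported going further down.

Now look at how these libraries were made. Duplex sequencing tags each original molecule and accepts a change only when copies of both original strands agree. That is far stronger than finding a variant in forward and reverse reads, which can descend from one miscopied strand. An amplification or sequencing error will almost never be matched in the partner strand, so it drops out of the consensus. Duplex data need their own threshold, and this lab has one. Imposing 5% would throw away real mutations.

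So we do the ordinary analysis. First, calculate each mutant fraction as mutant duplex molecules divided by all duplex molecules covering that position. At this depth, 1% means about sixty separate molecules.

Second, apply the pipeline's usual mapping and contamination filters, and keep the tumor-specific calls at or above 0.5%.

Third, confirm that consensus depth and callable length are adequate and similar in the two groups, so that both have the same opportunity for detection.

Fourth, count the mutations in each tumor and compare left with right. A negative binomial regression is a reasonable choice, with patient age and tumor purity as covariates.

Finally, report the ratio of mean counts with its confidence interval, and state the library method and the 0.5% limit. The calls between 1% and 3% go in with all the others.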